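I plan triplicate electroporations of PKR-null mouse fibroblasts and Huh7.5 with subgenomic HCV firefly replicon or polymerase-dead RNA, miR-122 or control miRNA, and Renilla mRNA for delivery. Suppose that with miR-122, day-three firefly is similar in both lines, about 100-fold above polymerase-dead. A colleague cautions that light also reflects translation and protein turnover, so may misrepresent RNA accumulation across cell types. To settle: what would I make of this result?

Firefly output does depend on translation and enzyme turnover, but the polymerase-dead RNA shares the replicon's IRES and reporter within each line. Those factors largely cancel in the comparison. Firefly protein also turns over within hours, so little of the initial translation burst should remain on day three. Between lines, light per RNA could plausibly differ by a few fold, as a rough estimate. That limits claims of equal copy number but cannot explain a 100-fold polymerase-dependent signal.

The added miR-122 does more than support replication, since it also stabilises incoming HCV RNA and promotes its translation. Polymerase-dead RNA given the same miR-122 receives both benefits, so these cannot account for the gap. Huh7.5 already contains miR-122, so supplementation may add relatively little there.

Electroporation can kill and load the two lines differently, while transcribed RNA can trigger innate responses even without PKR. These effects could shift the relative yields, but apply to both live and dead constructs, and an antiviral response would tend to suppress replication. Renilla mRNA checks delivery provided it is read within the first several hours, because it will have largely decayed by day three.

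The result would be good evidence that PKR-null mouse fibroblasts supplied with miR-122 support HCV subgenomic RNA replication, with reporter output comparable to Huh7.5 under these conditions. A much lower signal with control miRNA in the fibroblasts would additionally establish dependence on miR-122. The colleague's caution matters only for the narrower claim that both lines accumulate the same amount of viral RNA per cell, which would need RT-qPCR or a northern blot against the polymerase-dead baseline.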